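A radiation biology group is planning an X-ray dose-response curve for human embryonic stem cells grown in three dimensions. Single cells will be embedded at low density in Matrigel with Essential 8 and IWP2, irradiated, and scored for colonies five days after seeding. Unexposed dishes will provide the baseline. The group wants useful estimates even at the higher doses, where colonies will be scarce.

A cell is counted only if it withstands both seeding and irradiation. With N cells, baseline colony-forming probability p and radiation surviving fraction f, the expected count is C = Npf. Hence f = C / (Np), with p taken from unexposed dishes.

For rare, independent colonies, relative counting error is about 1/√C. A small p therefore makes every estimate noisier. Raising N compensates, but crowding encourages aggregation, so it is better to raise p first.

Y-27632 by itself leaves p needlessly low, because sparsely embedded cells continue to die in Essential 8, a medium without albumin. Accordingly, seed with 1% (w/v) serum albumin and 10 µM Y-27632 together, plus 2 µM IWP2. This protects about as well as replacing the first two with 10% CloneR. Withdraw albumin at 24 hours while continuing the inhibitors, and irradiate afterwards so that the added albumin is less likely to influence f.

The gain in p is not firmly established, and laboratories disagree. Estimate it beforehand from unirradiated triplicates given each protectant singly, both, or CloneR.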